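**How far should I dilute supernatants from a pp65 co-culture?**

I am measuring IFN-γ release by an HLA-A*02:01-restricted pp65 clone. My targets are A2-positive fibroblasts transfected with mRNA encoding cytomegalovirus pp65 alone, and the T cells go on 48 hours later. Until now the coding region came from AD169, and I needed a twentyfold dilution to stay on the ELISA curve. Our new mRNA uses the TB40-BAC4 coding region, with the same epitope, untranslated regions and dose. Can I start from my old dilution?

Yes, start there and bracket it.

The strain name would matter if you were infecting the cells. Fibroblasts infected with TB40-BAC4 can draw no detectable response from A2-restricted pp65 T cells first added at 48 hours. This can happen even after IFN-γ pretreatment, and although the virus has no US2, US3 or US6. The likely reason is that its US11 can suppress presentation of a modest pp65 supply, whereas AD169 brings in so much that presentation gets ahead of evasion.

Your cells receive only pp65 mRNA. They contain no US11, and no virus particles are delivering different amounts of protein. You can treat this as a routine reagent change.

1. Transfect the same fibroblast line with the old and new mRNAs in parallel, at equal doses.
2. Prepare mock-transfected targets, and load some of them with the cognate peptide.
3. Add equal numbers of T cells to triplicate wells at your normal time, and harvest as usual.
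4. Assay antigen-containing wells at tenfold, twentyfold and fortyfold dilutions. Read the mock wells undiluted.
5. Keep the values that fall within the standard curve and multiply by their dilution factors.
6. Calculate (transfected − mock) / (peptide-loaded − mock) for each mRNA.
7. If the new preparation is unexpectedly weak while peptide works, check RNA integrity and stain for pp65 to assess transfection.

Should you later switch to infected targets, do not carry over dilutions from either mRNA or AD169. Read the TB40-BAC4 supernatants neat at first. The evidence for the loss is narrow and labs disagree, with clinical-like strains stimulating pp65 responses in some formats, such as continuous co-culture with receptor-engineered cells. You would need to check your own system by changing timing, dose and effectors one at a time.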